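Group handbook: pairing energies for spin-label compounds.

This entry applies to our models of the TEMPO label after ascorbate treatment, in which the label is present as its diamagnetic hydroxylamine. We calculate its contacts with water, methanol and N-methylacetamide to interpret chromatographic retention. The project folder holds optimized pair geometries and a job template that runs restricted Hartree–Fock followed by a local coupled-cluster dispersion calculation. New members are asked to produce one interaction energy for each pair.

These data arise in two stages: Hartree–Fock supplies a reference interaction energy, and a correlation step on a restricted determinant supplies dispersion. Their sum is the HFLD energy. For radicals, the reference energy should by default come from unrestricted Hartree–Fock, with restricted alternatives considered when spin contamination is strong. The hydroxylamine and its partners have no unpaired electrons, so that choice does not arise and the template is correct.

1. Enter every species as a neutral singlet, because reduction has removed the nitroxide's unpaired spin.
2. Run restricted Hartree–Fock on the pair and on each molecule in the full pair basis. The shared basis corrects for superposition error.
3. Obtain dispersion from the same orbitals, using TightPNO and TCutPNO = 10⁻⁸ to limit truncation error.
4. Subtract both molecular energies from the pair energy and add dispersion. An unrestricted rerun would simply return the same reference energies.
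5. Extrapolate from aug-cc-pVTZ and aug-cc-pVQZ to reduce basis error.
6. Compare one pair with DLPNO-CCSD(T), because HFLD relies on omitted correlation terms roughly cancelling.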